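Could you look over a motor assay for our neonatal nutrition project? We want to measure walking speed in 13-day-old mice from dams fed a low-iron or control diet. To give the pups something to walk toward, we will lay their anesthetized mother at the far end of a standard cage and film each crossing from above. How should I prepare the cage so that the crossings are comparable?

Most people would start with a washed cage and fresh bedding. On that floor, however, most pups this age may freeze, probably because it smells unfamiliar. Their mother's scent alone may not get them walking.

Instead, mix 30 cc of soiled bedding from the litter's own cage with 100 cc of clean corncob and spread it evenly. Clean and dry the cage between pups, then lay more of the same mixture. This ratio is only a working starting point, so first confirm that most untreated pups from several litters cross.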